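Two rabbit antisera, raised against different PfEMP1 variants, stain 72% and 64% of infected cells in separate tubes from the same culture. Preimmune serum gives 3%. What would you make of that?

The two sera must be staining many of the same cells. Since 72% and 64% add up to 136%, at least 36% of infected cells bind both, far more than the 3% background explains. Each parasite normally expresses one PfEMP1, so I'd suspect cross-reactivity first. In order of likelihood:

1. One or both sera recognise epitopes shared between variants. Preincubate each with each immunogen. If the other variant's protein removes staining, the antibodies cross-react, and you can deplete them on that protein.
2. Immunisation raised antibodies to something else, such as red cell antigens, which preimmune serum wouldn't reveal. Check the uninfected cells in your existing files. If they are shifted, absorb the sera against uninfected red cells and titrate again.
3. The cells really display both variants. This seems rare and may reflect culture adaptation, so it needs independent evidence, such as staining with antibodies to a second domain of each.

The quickest useful experiment is to titrate both sera on this culture and on a line expressing an unrelated variant. Staining of that line points to poor specificity. Gate on single cells, since rosettes and agglutinates can inflate both percentages.

If the overlap survives, costain with directly labelled IgG, because an anti-rabbit secondary would see both sera, and check ring-stage var transcripts. One dominant transcript favours cross-reactivity, while two would justify recloning and retesting. If both persist and you're after the adhesin behind a phenotype such as rosetting, test both variants in parallel for binding and antibody blocking, since one could be a passenger however well it stains.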